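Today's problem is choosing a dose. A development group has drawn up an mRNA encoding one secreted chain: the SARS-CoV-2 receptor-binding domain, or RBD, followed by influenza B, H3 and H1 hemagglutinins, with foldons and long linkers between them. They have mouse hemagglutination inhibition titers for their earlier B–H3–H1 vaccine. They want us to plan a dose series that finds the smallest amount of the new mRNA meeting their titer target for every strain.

Move the RBD to the C-terminus before you test any doses, so that B hemagglutinin comes straight after the signal peptide.

Why start there? Your dose is set by whichever strain reaches its target last. An antigen in front of B can pull down the B response, and it can take H3 down too. Those foldons and long linkers won't reliably prevent it. Titrate the chain as drawn, and you may choose a needlessly high dose, or find no acceptable dose at all.

So build B, H3, H1, RBD, keep the junctions, and verify that the whole protein is secreted. Run your series beside the earlier vaccine. At each dose, for each strain, take the new construct's mean log2 titer minus the old one's. Two raised to that difference is your geometric mean ratio, and it needs a confidence interval. If potency has slipped, move the RBD onto a second mRNA.

Then pick the lowest dose meeting every target. Remember that this ordering advice comes from sparse mouse evidence, and your answer won't establish a human dose.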